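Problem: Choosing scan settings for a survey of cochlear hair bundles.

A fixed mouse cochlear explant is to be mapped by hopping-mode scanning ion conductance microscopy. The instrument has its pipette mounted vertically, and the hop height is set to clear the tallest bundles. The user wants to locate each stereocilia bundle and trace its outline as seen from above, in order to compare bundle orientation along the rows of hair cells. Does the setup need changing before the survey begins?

The measurement is the outline of a whole bundle from above, and stereocilia bundles do show in vertical hopping scans. What those scans leave unresolved is the side faces of the stereocilia, which play no part in this survey.

Concern about tall, narrow objects comes from a different specimen. Bare, upright porous silicon needles, several micrometres high with very fine tips, disappear from vertical scans at 200 nm per pixel. For them, a flat image cannot establish absence, and the pipette and hopping axis should be tilted to about 33° above the substrate. The same adjustment is useful when the flanks of stereocilia are the subject of study.

Here it would bring extra noise and cast shadows that could obscure neighbouring bundles, without supplying anything the orientation measurement requires.

Action: Leave the pipette vertical and retain the hop height that clears the bundles. Choose pixels fine enough to follow each outline, level the image in the normal way, and measure every bundle's orientation relative to its row. Proceed with the survey on the existing mount.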